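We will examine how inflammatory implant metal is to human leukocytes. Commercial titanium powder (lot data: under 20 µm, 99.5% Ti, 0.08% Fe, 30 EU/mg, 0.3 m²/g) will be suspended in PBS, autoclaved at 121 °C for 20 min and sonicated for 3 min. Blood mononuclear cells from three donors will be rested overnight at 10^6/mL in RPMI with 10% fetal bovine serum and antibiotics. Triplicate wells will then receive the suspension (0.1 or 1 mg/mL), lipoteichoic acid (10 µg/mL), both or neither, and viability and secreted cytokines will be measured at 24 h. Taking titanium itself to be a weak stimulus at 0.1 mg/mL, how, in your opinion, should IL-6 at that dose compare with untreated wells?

The lot value that matters most is the endotoxin content of 30 EU/mg. At 0.1 mg/mL, the powder brings 3 EU/mL into the culture, equivalent to roughly 0.3 ng/mL of lipopolysaccharide. Human monocytes begin secreting IL-6 at around tens of picograms per millilitre, and the serum supplies binding protein that helps them respond.

Would the preparation remove it? Autoclaving at 121 °C for 20 min kills bacteria but does not reliably destroy endotoxin, and even a 90% loss would leave roughly 30 pg/mL, still within the stimulatory range. Sonication only disperses the material, and nothing is washed away. The untreated wells receive none of this contamination, so its effect would be credited to the metal. It would also confound any apparent interaction with lipoteichoic acid.

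The powder should therefore be depyrogenated, for example by alternating nitric acid and alkaline ethanol washes, then rinsed in endotoxin-free water and retested. Test the particles as well as their supernatant, since endotoxin adheres to titanium. Comparing cleaned and original powder, with a TLR4 inhibitor and a matched lipopolysaccharide control, would show how much of the response belongs to the metal.

As the protocol stands, I expect IL-6 at 0.1 mg/mL to be well above untreated levels, probably by tenfold or more as a rough estimate, with considerable variation between donors. Most of that rise would be due to endotoxin on the powder.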